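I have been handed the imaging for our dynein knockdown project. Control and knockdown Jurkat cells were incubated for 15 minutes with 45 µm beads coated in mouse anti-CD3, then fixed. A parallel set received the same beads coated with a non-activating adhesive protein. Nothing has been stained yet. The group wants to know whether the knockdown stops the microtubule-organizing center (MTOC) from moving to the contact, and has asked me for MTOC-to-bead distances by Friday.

These beads are 45 µm across, about four times the width of a Jurkat cell. With 4.5 µm anti-CD3 beads I would worry about engulfment, since an internalized bead can lie next to the MTOC without any surface synapse, and I would move to coated glass. But a 10–12 µm cell cannot enclose one of these. It can only spread on the outside, so the requested distance means what the group thinks it means. I will go ahead.

1. I will permeabilize and stain with phalloidin for the outline and rabbit anti-tubulin for the MTOC. An anti-mouse secondary would bind the bead coating.

2. I will code the samples and take z-stacks of random fields at roughly 0.2 µm steps. Large beads can distort the image behind them, so I will decide beforehand which positions are readable and apply that rule to every sample.

3. I will score every readable cell attached to a single bead, reaching at least 70 per condition in each replicate.

4. I will calculate the three-dimensional distance from the MTOC to the bead's center and subtract that bead's radius. This gives the distance to the stimulatory surface. I will also note whether the MTOC is centered over the contact.

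5. I will set the distance cutoff from cells on the non-activating beads, before comparing knockdown with control. A cell counts as polarized if its MTOC is centered and within that cutoff.

6. Spreading flattens a cell and can shorten the distance by itself, so I will also divide each distance by the cell's height, measured outward from the bead.

7. I will compare the polarized fractions and normalized distances, treating independent experiments as the replicates.

If the knockdown leaves MTOCs farther from the surface by both measures, I will report impaired polarization. The samples I have are suitable as they are.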